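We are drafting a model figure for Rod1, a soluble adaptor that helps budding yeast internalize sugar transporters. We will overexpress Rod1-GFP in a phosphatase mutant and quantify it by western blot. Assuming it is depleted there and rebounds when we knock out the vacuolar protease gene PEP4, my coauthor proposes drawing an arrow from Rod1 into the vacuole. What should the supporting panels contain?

An arrow into the vacuole claims a journey, so your main panel must show location. The related adaptor Aly2 illustrates why. When overexpressed as a GFP fusion in yeast without the phosphatase Sit4, it rises strongly upon PEP4 knockout, but stays cytoplasmic, and the vacuoles accumulate no GFP. Rod1 need not follow suit, but your western would look just as convincing if it did.

Show fields of individual cells from the parent and the phosphatase mutant, both with and without PEP4, after labeling vacuoles with 15 μM CMAC. Include dim cells as well as bright ones.

Let those images choose the next panel. Green vacuoles call for evidence of cleavage, and the first thing to try is a blot for free GFP at about 27 kDa, with a tagged, endocytosed transporter as the positive control. Your model predicts that free GFP, divided by free plus full-length signal, climbs in the mutant and falls without Pep4. Green cytoplasm calls for transcript and protein decay measurements.

Draw the arrow if you get entry and Pep4-dependent cleavage. Otherwise, omit it and caption the figure as increased Rod1 abundance.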